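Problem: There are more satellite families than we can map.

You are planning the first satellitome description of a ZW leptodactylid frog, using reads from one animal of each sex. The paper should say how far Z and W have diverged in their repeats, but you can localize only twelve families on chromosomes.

Mapping only sex-biased families can understate divergence. Genome-wide ratios miss positional differences, are diluted by autosomal copies, and can put autosomal variants first. How commonly this happens beyond a few Physalaemus ephippifer families is unclear.

Map the top-ratio family alongside two or three abundant families near 1, considering the largest, in several frogs per sex, including those sequenced. Then try abundant biased families, keeping rare ones with ratios of at least 2 or no male reads in reserve.

If an unbiased probe consistently separates Z from W, or the leader is autosomal, devote many remaining slots to abundant families regardless of bias.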